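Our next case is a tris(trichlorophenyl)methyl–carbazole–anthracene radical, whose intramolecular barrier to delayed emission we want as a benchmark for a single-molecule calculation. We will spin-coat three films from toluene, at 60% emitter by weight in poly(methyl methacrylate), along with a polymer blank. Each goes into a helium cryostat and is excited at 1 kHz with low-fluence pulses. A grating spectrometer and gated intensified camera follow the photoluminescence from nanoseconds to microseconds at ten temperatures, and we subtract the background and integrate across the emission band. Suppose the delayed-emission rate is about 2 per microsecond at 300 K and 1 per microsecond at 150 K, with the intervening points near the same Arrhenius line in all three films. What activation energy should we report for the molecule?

The Arrhenius slope gives Ea = kB ln 2/(1/150 − 1/300), or about 18 meV (1.7 kJ/mol). To assign this to the molecule, however, we need the emitters to behave independently. At 60% by weight they make up most of the film, with centres roughly 1.2 nm apart, comparable to their own size. Even perfectly mixed, they touch. Excitations can then hop between neighbours and reach excimer-like or intermolecular charge-transfer traps well within the microsecond lifetime, so the slope may describe migration or escape from those traps.

Our precautions do not separate these processes. Low fluence limits annihilation but leaves the contacts, integrating the band merges monomer and aggregate emission, and three films at one loading reproduce the same environment.

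We can therefore report 18 meV only as an apparent activation energy of the concentrated film. For the molecular benchmark, we must repeat the series at about 1% or less, confirming that further dilution changes neither the spectrum nor the kinetics.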